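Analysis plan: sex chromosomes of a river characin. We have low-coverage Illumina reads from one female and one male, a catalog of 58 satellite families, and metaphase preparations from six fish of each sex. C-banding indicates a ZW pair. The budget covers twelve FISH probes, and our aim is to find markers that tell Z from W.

Six probes will go to highly and moderately abundant tandem families regardless of sex bias. Female/male ratios miss useful markers because autosomal copies mask W enrichment and equal amounts can occupy different positions on Z and W. Even our highest ratio, with megabases of excess, could reflect autosomal polymorphism.

Up to six will go to families with library-normalized ratios of at least 2, below 0.75, or with no male reads, most abundant first. Rare female-biased families remain eligible as possible W-exclusive probes. We will score arm, position, site number and intensity across all fish.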